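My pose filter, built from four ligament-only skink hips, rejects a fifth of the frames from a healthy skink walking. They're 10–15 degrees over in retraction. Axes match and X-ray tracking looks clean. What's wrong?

Most likely nothing is wrong with the skink or the tracking, and your cadaver envelope is too small. A few ligament-only hips don't set an upper bound on living motion. Individuals can differ by more than your 10 to 15 degrees, and cautious torques undersample the margins. Available retraction also depends strongly on abduction and long-axis rotation, so manipulation can easily miss the combination a skink uses in late stance. Keep the frames, and add them to the filter as observed poses.

To find the cause, plot the rejected frames over the raw cadaver poses in all three rotations. If they sit among measured poses, your boundary is too tight, so increase the alpha radius or equivalent. If they lie beyond them, guide a fresh, moist hip into those exact poses. If it gets there easily, resample all around that region, twisting the femur and letting the head slide naturally, until the envelope stops growing.

If it meets a firm stop, check preparation and loading. Small capsules dry and stiffen within minutes, so keep them wet with saline, thaw fully, avoid fixed material, and cycle the joint about ten times first. Then increase torque gradually toward your estimated stance load, discarding trials with loosening or tearing.

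Compare the four hips' retraction limits separately, measuring how far each exceeds the other three. If that rivals your excess, individual variation could explain it. Make sure the filter uses their union, since an average or intersection trims real mobility.

If you can't get more specimens, add a provisional margin of about 15 degrees in that region, label unobserved poses within it as uncertain, and test it on walking trials that you didn't use to set it, ideally from other skinks.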